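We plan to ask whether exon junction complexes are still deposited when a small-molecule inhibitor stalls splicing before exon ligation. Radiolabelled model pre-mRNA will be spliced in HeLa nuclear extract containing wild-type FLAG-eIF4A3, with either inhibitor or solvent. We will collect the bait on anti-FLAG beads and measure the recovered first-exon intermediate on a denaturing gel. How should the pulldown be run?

In human splicing extracts, deposited complexes withstand 1% Empigen BB without crosslinking, whereas eIF4A3's hold on stalled RNA lacking a deposition site does not. Mild buffer recovers both, so it can overstate deposition.

1. Have the bait present throughout splicing. Added afterwards on ice, it fails to recover even spliced mRNA.
2. Run a parallel substrate with a 15-nucleotide first exon, which is too short for the site 20–24 nucleotides upstream of the junction. Include tag-only extract to measure background.
3. Put 1% Empigen BB in the binding buffer and every wash. This is the step that removes the misleading signal.
4. Omit UV crosslinking, which makes little difference.
5. Run each whole pulldown beside 12% of its input. Calculate recovery as (pulldown − tag-only background) ÷ input signal × 0.12, since treatments can yield different amounts of intermediate.

Expect the short exon to fall to background, and confirm this under your inhibitor. If it does and the full exon still comes down, conclude that deposition continues in the stalled reaction.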